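An immunologist would naturally assume that a piece of intestine cultured overnight still contains its responding cells. But I read that its villi, the fine projections lining it, drop into the medium and can take the entire detectable gene response along. The remaining wall still supplies good RNA.

So a collection step can omit a distinctive part of a sample while the rest passes quality control.

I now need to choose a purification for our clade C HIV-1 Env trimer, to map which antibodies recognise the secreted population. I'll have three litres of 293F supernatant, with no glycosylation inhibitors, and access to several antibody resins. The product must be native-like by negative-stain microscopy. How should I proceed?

I too will collect a portion and speak for everything. The eluate is my intestinal wall, the flow-through my villi, and microscopy my reassuring RNA yield. Epitopes concentrated on escaping trimers would seem scarcer than they are.

The analogy can't tell me which ones. It happens that, in one clade C trimer, apex capture by PGT145 lowers CD4-site and V3-glycan binding relative to PGT151 or 2G12 capture. Native-looking preparations can thus differ far outside the column's footprint, probably because their glycans differ.

I'll send a litre over each of those resins, with 2G12 as the less selective reference, and size-exclude identically. I'll then compare all major epitopes by surface plasmon resonance at matched loading, and check any differences against site-specific glycan mass spectrometry.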